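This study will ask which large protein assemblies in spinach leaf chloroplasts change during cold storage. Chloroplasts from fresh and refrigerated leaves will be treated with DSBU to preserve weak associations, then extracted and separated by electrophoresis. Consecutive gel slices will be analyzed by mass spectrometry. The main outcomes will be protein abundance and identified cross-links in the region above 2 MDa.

The detergent will be chosen before storage effects are analyzed. In Arabidopsis leaf chloroplasts, digitonin recovers progressively less protein as the preceding DSBU dose increases, whereas cross-linking after solubilization leaves the signal intact. There, 1 mM DSBU followed by the normally avoided SDS gives more protein and cross-links at an apparent 2–9 MDa than mild detergents do. That ranking is provisional, and none of this behavior is established for spinach, so we will begin with a pilot.

1. We will cross-link isolated chloroplasts with 1 mM DSBU for 2 hours at room temperature, reserving an untreated portion.
2. One aliquot will be extracted with 1% (w/v) SDS for 20 minutes at room temperature. Equal aliquots will receive 5% digitonin or 2% dodecyl maltoside. The untreated portion will receive 1% SDS.
3. The mild extracts will be cleared and then supplemented with SDS, so that differences in extraction can be separated from differences in migration.
4. All four samples will share one large-pore gel, with 0.1% SDS in the cathode buffer and no Coomassie in samples or buffer. These are starting conditions and are not known to be the best.
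5. Success will be scored by mass spectrometry, since SDS lanes stain weakly. We will look for known subunits traveling together and cross-linked peptides in the upper slices. Missing links will not exclude a complex, because even abundant ones can lack detectable links between subunits.
6. Extra high-mass material that appears in the direct SDS extract and depends on DSBU will support better recovery. A matching pattern in a mild extract will point to altered migration.

All masses will be reported as apparent, since a complex can run at several times its accepted mass in SDS. If direct SDS extraction recovers more, we will use it for both storage groups. Otherwise, we will use the better mild detergent.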